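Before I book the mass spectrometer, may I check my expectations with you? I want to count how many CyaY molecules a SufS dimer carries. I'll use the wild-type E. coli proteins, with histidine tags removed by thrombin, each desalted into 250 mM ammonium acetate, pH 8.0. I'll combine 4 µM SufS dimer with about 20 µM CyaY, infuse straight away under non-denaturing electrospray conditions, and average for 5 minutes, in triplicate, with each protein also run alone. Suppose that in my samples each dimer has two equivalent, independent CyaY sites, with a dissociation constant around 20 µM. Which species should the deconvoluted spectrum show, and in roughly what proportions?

Let's start in solution. We have 8 µM sites, 20 µM CyaY and a dissociation constant of 20 µM. Solving (8 − x)(20 − x) = 20x gives 3.6 µM bound, so each site is 45% occupied. Two independent sites then give about 30% empty dimers, 50% with one CyaY and 20% with two.

Could disulfides add false complexes? The proteins run alone would not reveal a mixed disulfide, and its 2 Da loss would be invisible at this mass. However, we would need around 0.4 µM to link up to shift even a tenth of the dimers. Air oxidation of folded proteins at these concentrations, with no added oxidant and SufS's catalytic cysteine fairly sheltered, should be far too slow during a five-minute run started immediately.

Next, reading intensities as proportions assumes that response factors cancel. They would not between small CyaY and large SufS, but we are comparing species of roughly 90, 102 and 114 kDa with the same core. Their responses should be similar, and gentle source settings should limit loss of CyaY. Reordering the main peaks would need a bias of about 1.6-fold.

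The mixture also differs from SufS alone in containing about 16 µM free CyaY, which can stick by chance as droplets dry. A final droplet roughly 20–30 nm across holds about 0.04–0.14 such molecules. That could nudge occupancy upwards and give a faint third adduct, without changing the overall pattern.

We should therefore see SufS dimer with zero, one and two CyaY in roughly 30:50:20 proportions, near 90, 102 and 114 kDa, with the exact masses including PLP and tag remnants. Free CyaY will give a strong separate signal near 12 kDa. The singly bound species should be largest because the sites are only partly filled, while the clear doubly bound peak reflects the capacity of two CyaY per dimer.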